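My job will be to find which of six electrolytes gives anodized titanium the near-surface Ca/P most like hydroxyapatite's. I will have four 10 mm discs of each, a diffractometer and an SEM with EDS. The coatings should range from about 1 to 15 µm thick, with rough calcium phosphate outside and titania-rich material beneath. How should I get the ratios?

I want the composition of one layer, in specimens that differ in both thickness and relief. A probe sent in from above blends whatever lies within its reach, and uneven ground can weaken one outgoing signal more than another. Differences in structure can therefore pass for differences in chemistry.

At 12 kV, my beam will reach roughly 1–1.5 µm into dense apatite, and farther through pores, so it would mix the layers of my thinnest coating. On the thick ones, lost phosphorus X-rays or calcium-rich deposits might matter, but that is conjecture. I couldn't deduce the net direction from this. It happens that these coatings tend to read higher from above, so I could end up recommending a calcium-poor recipe.

That excess over a cross-section can reach about 0.5 and varies enough to reorder recipes. I'll rank on sections, which fit diffraction better, though their absolute accuracy is unproven. After taking diffraction patterns and face-on spectra, I'll cut, mount in conductive resin, polish and inspect the edge. Each recipe gets at least three line scans, at three points per micrometer for thick coatings and ten for thin. For each scan, I'll divide mean calcium by mean phosphorus atomic percent over the outermost 2 µm, narrowing that to avoid the inner layer, down to 0.5 µm for the thinnest coating.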